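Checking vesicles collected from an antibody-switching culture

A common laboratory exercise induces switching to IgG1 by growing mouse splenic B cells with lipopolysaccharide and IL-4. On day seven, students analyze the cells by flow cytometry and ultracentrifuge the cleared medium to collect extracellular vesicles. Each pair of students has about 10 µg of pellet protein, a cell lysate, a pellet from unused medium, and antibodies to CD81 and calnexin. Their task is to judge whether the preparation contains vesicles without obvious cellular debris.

The tetraspanins that a blot detects in B-cell vesicles vary with the stimulus given to the cells. A week in IL-4 by itself leaves CD9 as the only dependable choice among CD9, CD81 and CD63, whereas cultures containing lipopolysaccharide release vesicles with abundant CD81. Because this exercise includes lipopolysaccharide, the supplied antibody is appropriate and the blot can be read in the ordinary way.

Dissolve the pellet in non-reducing SDS buffer and run it next to the two controls. Confirm transfer with Ponceau stain, then cut the membrane at roughly 50 kDa. Incubate the low-molecular-weight half with anti-CD81 and the other half with anti-calnexin.

A satisfactory preparation gives a CD81 band well above that of unused medium and no calnexin band near 90 kDa. The lysate must contain visible calnexin to show that this antibody worked. Calnexin in the vesicle lane suggests debris. An empty CD81 lane, when a known positive sample gives a band, points to poor recovery or loading and is a fair reason to repeat the isolation.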